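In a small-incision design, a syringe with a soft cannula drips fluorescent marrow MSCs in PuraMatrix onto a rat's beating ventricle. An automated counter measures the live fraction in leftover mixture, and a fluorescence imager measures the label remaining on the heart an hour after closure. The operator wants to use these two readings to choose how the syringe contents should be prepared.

The useful dose is roughly cells applied × fraction alive × fraction retained, so both fractions must stay high. Neutralizing the acidic peptide beforehand with NaOH clumps it and lowers the first. Sonicating those clumps repairs the first but drives the second toward zero, despite good bench adhesion, probably because assembly must finish on the tissue.

Therefore, load unneutralized peptide in sucrose, freshly mixed with cells in Hanks' balanced salt solution to 0.8–1.0% final peptide. MSCs tolerate its pH of 4–5 for an hour, and the coat stays put. Verify both fractions after passage through your cannula.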